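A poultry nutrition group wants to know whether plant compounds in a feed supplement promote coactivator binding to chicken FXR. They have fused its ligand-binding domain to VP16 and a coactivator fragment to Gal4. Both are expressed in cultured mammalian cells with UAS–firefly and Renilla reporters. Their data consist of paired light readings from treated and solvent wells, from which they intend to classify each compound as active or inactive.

Begin with how the light arises. Gal4 holds the coactivator on DNA, and recruited FXR brings VP16 to drive firefly expression. Renilla corrects for transfection, so the normalized signal is roughly background B plus a recruitment term S. Therefore:

Fold change = (B + S with ligand) / (B + S with vehicle).

DNA binding requires no RXR here, which makes omitting it tempting. However, ligand binding, RXR dimerization and coactivator binding are coupled. If overexpressed FXR lacks enough partner, both S terms may remain far below B. The ratio then approaches one even for a potent agonist.

It follows that RXR should be supplied before negatives are trusted. Per well of a 96-well plate, transfect 50 ng reporter, 5 ng of each fusion, 1 ng Renilla and roughly 5 ng unfused RXRα. Treat after one day and measure after another.

The scarcity mechanism is unproven, and chicken FXR needs its own check. Vary RXR from zero upward at constant total DNA, testing vehicle and strong and weak agonists. Calculate folds within each mix, then screen at the lowest dependable dose.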